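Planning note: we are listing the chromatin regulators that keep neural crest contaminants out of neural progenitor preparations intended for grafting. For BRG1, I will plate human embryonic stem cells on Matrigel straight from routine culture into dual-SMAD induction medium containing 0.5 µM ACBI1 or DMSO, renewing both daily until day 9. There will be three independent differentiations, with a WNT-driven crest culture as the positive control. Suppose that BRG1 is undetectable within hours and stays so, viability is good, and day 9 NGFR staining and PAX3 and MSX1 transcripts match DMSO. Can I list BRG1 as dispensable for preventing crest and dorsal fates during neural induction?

The proposed entry rests on a negative result, so the first step is to ask how a real requirement could have been missed. Incomplete depletion and selective death are unlikely, given undetectable BRG1 and good viability. Three differentiations and a responsive crest control also make it unlikely that a large fate shift escaped detection.

Next comes the question of what was removed. ACBI1 degrades BRM and PBRM1 as well as BRG1. This excludes compensation by BRM, although it could conceal a phenotype driven by residual BRM complexes when BRG1 alone is lost. That requires an additional assumption and is the lesser concern.

Timing is harder to dismiss. The cells come straight from routine culture, so they meet the induction signal with normal BRG1 and with enhancers that BRG1 has already helped to configure. SMAD signalling falls within hours, the same period over which the protein disappears. Commitment takes days, and many accessible sites close quickly without BRG1, so the experiment is a good test of a continuing requirement. However, any contribution to the starting state or the first transcriptional response could already have been passed to downstream factors. A regulator that restricts crest competence at entry into differentiation could therefore give the same day 9 result as one that is irrelevant. Whether BRG1 acts this way cannot be determined from this schedule.

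The design should therefore include an arm given ACBI1 for about 24 to 48 hours before induction and continuously afterwards, with matched DMSO. Because BRG1 also supports pluripotency, those cells should be checked at plating for both BRG1 loss and retained OCT4 and NANOG. An increase in crest or dorsal markers confined to this arm would indicate an early requirement.

Until that comparison is made, listing BRG1 as dispensable risks a false negative. The supported entry is only that ACBI1 treatment begun at induction did not increase these markers at day 9.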